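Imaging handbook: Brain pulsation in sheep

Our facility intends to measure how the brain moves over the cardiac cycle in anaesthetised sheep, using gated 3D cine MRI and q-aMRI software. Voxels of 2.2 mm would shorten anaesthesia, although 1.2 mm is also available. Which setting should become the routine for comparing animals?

1. Do not assume bigger voxels understate motion. In human brain balanced steady-state free precession cines at 3T, q-aMRI reads higher above about 1.8 mm, even with matched processing. Sheep need their own check.
2. Scan one representative animal at 1.2, 2.2, 1.2 and 2.2 mm in one session, so repeats provide a yardstick.
3. Match matrix and physical smoothing, then compare regional displacements in millimetres. A gap between resolutions clearly exceeding that between repeats indicates a voxel-size effect.
4. If that appears, choose 1.2 mm. Either way, fix one resolution and pipeline for the whole flock.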